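To find out whether a protein carries a lipid anchor, biochemists see whether it moves into detergent. Proteins that clump can partly fail this test while fully anchored, probably because the lipid is tucked inside the clump. Unfolding them beforehand lets nearly all of them pass.

Blots for the blood protein ApoE have a related weakness. One antibody responds poorly when sialic acid sugars decorate the protein, possibly obscuring its foothold, and trimming them off strengthens the band. Both tests may be confusing being hard to reach with being scarce.

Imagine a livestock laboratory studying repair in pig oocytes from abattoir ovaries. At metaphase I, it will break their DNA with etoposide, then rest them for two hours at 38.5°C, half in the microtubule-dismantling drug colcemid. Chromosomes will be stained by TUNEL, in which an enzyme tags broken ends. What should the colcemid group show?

Here too, a treatment could change how a target is packaged, and concealed targets go uncounted. Broken ends stand in for the anchor or antibody site, and chromosome packing for the clump or sugars. The colcemid group might look best repaired while repairing worst.

That happens in mouse oocytes given another such drug, nocodazole. Their damaged chromosome pairs become disorganised during recovery, and TUNEL falls although damage persists, probably because tagging is hindered. For pigs and colcemid it is only a possibility.

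Testing it requires oocytes that were damaged and then rested in the drug, since drug-only or immediate checks can miss the change. Inspect their chromosome shape and, with no proven way to uncover the ends, run comet assays, which lyse cells and draw broken DNA into a tail. Believe a fall in TUNEL only if the tails shrink to match.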